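Dear student,

Anyone mapping protein-bound RNA would naturally assume that a nitrocellulose membrane catches protein and lets free RNA go. Yet some membranes hold free RNA too, by an unknown mechanism, and the amount apparently bound to protein comes out too high.

An analyst similarly trusts a chromatograph to return all that is injected. But part of an acidic peptide can stay behind, weakening the calibration standards. Adding protamine, a positively charged protein, helps, possibly through ion pairing. The chemistry may differ, but both workers have left their equipment out of the accounts.

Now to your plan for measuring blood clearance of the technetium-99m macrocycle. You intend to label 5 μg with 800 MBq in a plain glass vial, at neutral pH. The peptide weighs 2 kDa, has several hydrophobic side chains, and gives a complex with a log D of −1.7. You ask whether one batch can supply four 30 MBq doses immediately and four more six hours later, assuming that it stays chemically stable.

Your accounts allow for decay, but they also omit a solid that touches a very small sample and may hold on to it. Your vial is the membrane or the chromatograph, and like the analyst you depend on what comes out. Allowing for one half-life, you need 360 MBq recoverable at the start. You could have under 160, and lose the whole second session.

I take that figure from limited experience with this tracer: untreated glass can keep more than four fifths, however hydrophilic the log D looks. Use a silanized vial and 15 μg of peptide, which gives about 107 GBq/μmol. Such modest carrier can even favor tumor imaging, but record the mass each mouse receives, as your later doses will contain twice as much. Rehearse at full scale, assay the liquid and emptied vial, and commit to the second session only if recovery multiplied by purity comfortably exceeds 45%.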